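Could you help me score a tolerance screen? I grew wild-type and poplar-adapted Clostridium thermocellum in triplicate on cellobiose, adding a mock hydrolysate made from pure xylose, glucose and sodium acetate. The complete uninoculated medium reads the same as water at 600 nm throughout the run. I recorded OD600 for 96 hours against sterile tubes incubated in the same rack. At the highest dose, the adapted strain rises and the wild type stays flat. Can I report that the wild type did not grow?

Yes, you can report no detectable growth within 96 hours, using the blank you already have.

A flat trace becomes ambiguous when the medium has color that cells can remove. In real poplar hydrolysate, both wild-type and adapted C. thermocellum can lighten the liquid enough to read below an incubated sterile blank. Lost color can then hide added turbidity, and a claim of no growth needs the culture's own supernatant as a blank or a separate biomass measurement.

However, cells cannot remove more absorbance than the medium contains. Your mixture reads the same as water, so it has none to lose, and you can proceed normally.

1. Subtract each tube's starting reading from its later blanked readings.
2. Plot the mean change and the spread of the triplicates for each strain and dose.
3. Score growth wherever the rise exceeds replicate noise.
4. Confirm that the wild-type inoculum grew without the additions.

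State the dose and observation period alongside your conclusion, because an inhibited culture may start growing after a longer lag.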